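After a night in culture, a piece of mouse gut lies among its own detached villi. These scraps of lining can hold the entire measurable gene response to a stimulus. Lifting out the tissue and discarding the medium then makes a responsive organ appear inert.

Likewise, a partly digested membrane complex can travel normally down a centrifuge gradient while a strongly labeled fragment remains above, perhaps freed by detergent. Reading only the main peak credits too much of the label to the pieces that stayed together. Both procedures omit a distinctive part of the sample.

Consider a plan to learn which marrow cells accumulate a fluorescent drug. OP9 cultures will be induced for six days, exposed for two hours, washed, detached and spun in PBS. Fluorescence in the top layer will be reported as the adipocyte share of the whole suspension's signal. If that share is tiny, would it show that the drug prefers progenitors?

Position is being used to define the target, so any target lying elsewhere has its contribution misassigned. The top layer resembles the lifted tissue or the main peak, and sedimented adipocytes are the omitted part. Their drug would be credited to progenitors, so the conclusion would be unsupported.

At six days, an OP9 pellet should be expected to include every differentiation stage, roughly 7–40 µm, with numerous cells exceeding 35 µm. Other cultures, including human marrow stromal cells, can provide a floating layer to harvest and wash. Since the difference has no known explanation, examine both fractions for nucleated, lipid-rich cells before labeling or discarding either. When adipocytes pellet, separate them gently by size, using a calibrated micropillar array with a cutoff near 19 µm. Confirm maturity by diameter and droplet morphology, then measure the drug in both outputs.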